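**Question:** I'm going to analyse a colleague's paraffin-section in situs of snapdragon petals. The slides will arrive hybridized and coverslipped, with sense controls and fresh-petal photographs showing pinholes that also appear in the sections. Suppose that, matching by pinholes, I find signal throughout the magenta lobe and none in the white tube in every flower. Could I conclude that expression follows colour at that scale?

**Best answer:** Whenever a separate record substitutes for something in the specimen, ask whether processing really erased the original. Strong signals often come through treatments assumed to remove them. Snapdragon pigment can last right into wax sections, where photographing it gives a direct reference for expression.

That opportunity requires sections that haven't yet been dewaxed. Yours will already have gone through dewaxing and hybridization, the very steps in which the colour disappears, so there is no overlooked pigment pattern to recover from them.

Fresh photographs with shared landmarks are the proper reference, and they are ample for distinguishing lobe from tube. Match the pinholes as planned. Provided that the sense controls are blank, report that detectable expression coincides with the magenta region at this stage.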